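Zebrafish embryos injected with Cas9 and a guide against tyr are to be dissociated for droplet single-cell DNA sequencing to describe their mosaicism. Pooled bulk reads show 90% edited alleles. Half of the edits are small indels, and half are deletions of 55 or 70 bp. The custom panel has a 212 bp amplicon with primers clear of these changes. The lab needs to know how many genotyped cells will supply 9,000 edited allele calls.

Most people would divide 9,000 by two alleles per cell and by 0.90, obtaining 5,000 cells. That assumes that every allele retaining its primer sites gets reported.

To be reported, however, an allele must be amplified in its droplet, survive library preparation and pass filters, typically ten reads and a 20% allele fraction. Shorter products are not necessarily favored along this route. Deletions over about 40 bp can be recovered so weakly from short amplicons that they vanish from the calls. The calculation has to allow for this.

1. Take the edited fraction E and the long-deletion share of edited reads L from the bulk data. Here E = 0.90 and L = 0.50.

2. Subtract the deletions from the amplicon length. The products are 157 and 142 bp. Panels normally span about 190–295 bp, and anything under roughly 170 bp is suspect.

3. Remove the vulnerable fraction, E × L. If those alleles are scored as unedited, the reported rate is E × (1 − L), or 45%. If they are excluded, the denominator shrinks too, giving E × (1 − L)/(1 − E × L), or 82%.

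4. Budget on the lower rate. This is the decision that matters most, because 9,000/(2 × 0.45) is 10,000 genotyped cells, twice the first answer. True editing has not changed.

5. Pilot both assays on one suspension, comparing allele-level rates and indel-length distributions. If only long deletions are lacking, inspect junction reads, per-cell depth and uncalled cells. Scarce junction reads suggest library loss, whereas plentiful reads without calls suggest a calling failure. Either distorts zygosity.

6. If possible, also try a longer amplicon whose reads cover the cut.

The length cutoffs rest on little evidence, the mechanism is unconfirmed, and bulk PCR has biases too. If the pilot recovers the long deletions, return to 5,000 cells.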